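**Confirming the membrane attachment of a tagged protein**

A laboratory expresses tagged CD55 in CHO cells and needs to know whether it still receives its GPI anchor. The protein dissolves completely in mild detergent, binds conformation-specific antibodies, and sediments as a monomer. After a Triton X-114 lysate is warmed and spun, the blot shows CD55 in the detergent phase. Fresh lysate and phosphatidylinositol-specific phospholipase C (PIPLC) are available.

The ordinary assay on native lysate is appropriate. Extra preparation becomes necessary when a protein is misfolded or detergent-insoluble, because aggregates can stay aqueous despite carrying anchors, probably by burying the lipid. Such samples are denatured in 3 M guanidine before the first separation, which then serves to remove the guanidine before digestion. This CD55 is folded, soluble and monomeric, so there are no aggregates to open.

Dilute the detergent phase in cold PBS containing 0.1% Triton X-114, let it clear, and divide it between two tubes. Add 8 U PIPLC to one and leave both for 2.5 hours at room temperature. Warm to 37°C for 10 minutes, then spin unchilled at 21,000 × g for 10 minutes. Precipitate each phase with carrier BSA and blot equal proportions.

Enzyme-dependent loss from the detergent phase demonstrates the anchor. Partitioning alone cannot do so, since transmembrane proteins also enter detergent. The released band may be faint because delipidated protein binds PVDF poorly. Reprobe for an endogenous anchored protein to confirm that the enzyme worked.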